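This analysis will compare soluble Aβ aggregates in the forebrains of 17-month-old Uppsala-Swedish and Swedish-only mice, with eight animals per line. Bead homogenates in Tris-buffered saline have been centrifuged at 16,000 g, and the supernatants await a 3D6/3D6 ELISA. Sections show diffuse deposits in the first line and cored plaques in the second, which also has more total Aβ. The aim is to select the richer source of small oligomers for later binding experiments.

Selection will rest on readings taken after 100,000 g. The existing supernatants probably contain diffuse plaque fragments released by homogenisation, while dense cores have largely pelleted. Uppsala-Swedish tissue could thus read highest while supplying the fewest small oligomers. We will ultracentrifuge half of each sample, assay both halves in dilution series and calculate the sedimentable share as 1 − C100/C16, using the concentrations after each spin. We expect Swedish-only tissue to lead after ultracentrifugation. Because support for this reversal is thin, the paired measurements will settle the choice.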